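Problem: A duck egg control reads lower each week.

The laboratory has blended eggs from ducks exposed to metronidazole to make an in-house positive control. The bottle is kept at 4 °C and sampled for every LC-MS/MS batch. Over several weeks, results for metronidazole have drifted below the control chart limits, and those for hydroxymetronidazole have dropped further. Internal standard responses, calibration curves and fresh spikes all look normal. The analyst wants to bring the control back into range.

Metronidazole and hydroxymetronidazole can disappear from egg during refrigeration. In hens' eggs, expect a month at 4 °C to cost somewhat over half of the parent and about three quarters of the metabolite, while a month at −20 °C preserves both. The bottle's contents have therefore probably changed. Recalibrating will not help, and fresh spikes and internal standards look normal because they never spent those weeks in the egg.

1. Replace the control and freeze the replacement on the day the eggs arrive. This is the main remedy. Pool and homogenise eggs from exposed ducks, assay a portion immediately, and store the rest at −20 °C in single-use vials. Freezing the old bottle will not restore its assigned value.

2. If any material has to remain refrigerated, forecast its contents. For one month, multiply starting metronidazole by 0.40 and hydroxymetronidazole by 0.25, so that 6 µg/kg of each becomes 2.4 and 1.5 µg/kg. For other periods, raise each factor to the number of months, remembering that this assumes first-order loss, which is unproven.

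3. Set both forecasts against your quantification limits, allowing room for variation. If either is close or below, change to a more sensitive preparation, such as solid-phase extraction with concentration.

4. Spread matrix-matched calibrators from below the smaller forecast to above the starting level, within the validated range.

5. Test replicate stored vials against fresh standards early enough to revise the method. Calculate the retained fraction as the stored result divided by the initial result. The evidence is sparse even for hens, and duck egg may differ, so check frozen vials too. Spiked blank egg may not behave like the real control.

6. Record storage time and temperature beside every result, and do not use the factors to lift old points back into range. Check stability separately before freezing beyond a month or reusing thawed vials.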